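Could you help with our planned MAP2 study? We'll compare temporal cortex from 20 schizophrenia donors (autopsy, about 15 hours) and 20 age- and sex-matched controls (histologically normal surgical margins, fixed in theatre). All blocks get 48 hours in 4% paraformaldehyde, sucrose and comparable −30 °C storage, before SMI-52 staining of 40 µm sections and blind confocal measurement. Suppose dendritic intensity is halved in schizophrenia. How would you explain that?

Let's draw the history of each block. Control tissue goes from a living brain into fixative within minutes or so. Schizophrenia tissue goes through the process of dying, then spends about 15 hours without circulation, cooling slowly. The histories only converge at fixation. We can reasonably expect the shared fixation, sucrose and comparable storage to affect both groups similarly, but the delay belongs entirely to one group and cannot cancel.

Could that delay halve the signal? As ATP runs out, calcium rises and activates calpains, for which MAP2 is a very good substrate. Microtubules also disassemble, and MAP2 staining fades or fragments in dendrites and can shift towards cell bodies. This happens over hours, so a twofold loss of dendritic intensity by 15 hours is quite plausible without any disease. We cannot adjust it away statistically, because the groups have no overlap in delay. Even a flat trend among the autopsy donors would not reassure us, since much of the loss could precede the shortest interval.

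We also have to allow that normal-looking surgical margins may have been affected by seizures, a tumour or the operation. That could move MAP2 either way, though it is probably secondary to the delay.

So we would explain the halving first as postmortem MAP2 loss and redistribution. A real schizophrenia effect could be present too, but this comparison cannot separate it. We should replace the surgical controls with autopsy controls matched for postmortem interval, age, sex, storage and, as far as possible, agonal state and brain pH. The surgical tissue is still useful: we can split specimens, fix one piece immediately and hold others for up to 15 hours under mortuary-like cooling to estimate what delay alone does.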